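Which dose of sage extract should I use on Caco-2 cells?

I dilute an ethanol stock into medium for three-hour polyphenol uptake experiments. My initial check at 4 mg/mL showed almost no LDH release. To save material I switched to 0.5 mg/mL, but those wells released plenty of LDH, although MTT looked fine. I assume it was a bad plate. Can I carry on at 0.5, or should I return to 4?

Hold off on both doses and run a twofold series from 4 down to about 0.06 mg/mL on one plate. Your leakage may be real. Harmful constituents can precipitate from concentrated mixtures, which may make the highest dose look gentle, and MTT can remain high for hours in leaking cultures.

Prepare the dilutions in ethanol so that every well receives the same volume of solvent, and include vehicle and fully lysed wells. After three hours, plot 100 × (treated − vehicle) / (lysis − vehicle). Find the lowest dose giving over 10% release and use only tested doses beneath it, even if the curve comes back down. If none qualifies, dilute further.

Alongside this, measure absorbance at 370 nm in cell-free mixtures before and after a short, gentle spin. Losing a larger percentage at higher doses points to precipitation, and using the supernatant won't fix it. Precipitation is not a proven explanation for such reversals, so also add extract to lysate to look for LDH inhibition. When you resume uptake work, check LDH in those wells too.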